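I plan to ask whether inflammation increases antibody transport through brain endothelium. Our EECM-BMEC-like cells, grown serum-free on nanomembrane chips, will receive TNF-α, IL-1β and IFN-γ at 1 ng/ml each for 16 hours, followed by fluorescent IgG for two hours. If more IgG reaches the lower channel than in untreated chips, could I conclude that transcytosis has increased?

Only one of your groups faces a treatment that might destroy the structure being crossed, and broken structures let things through. A toxic protein expressed in a nerve pathway can similarly seem to spread between neurons, possibly because dying terminals release the vector encoding it. A harmless control misses this, since its axons remain whole.

Your untreated chips have that blind spot too. IgG slipping through vacant patches would be scored as transcytosis, so the conclusion wouldn't follow.

These cells are unexpectedly sensitive, for reasons not yet tested. Overnight, 10 pg/ml of each cytokine activates them, 25 disrupts most barriers, and 50 to 100 already costs cells. Titrate from 1 pg/ml, survey the whole live membrane for gaps, and interpret IgG passage only where coverage is complete and lucifer yellow permeability remains tight.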